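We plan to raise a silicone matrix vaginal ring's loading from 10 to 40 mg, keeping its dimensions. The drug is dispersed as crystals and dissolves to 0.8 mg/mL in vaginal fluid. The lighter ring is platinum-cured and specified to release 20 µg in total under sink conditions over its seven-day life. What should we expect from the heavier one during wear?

Release into so little liquid raises the question of buildup, since retained output can throttle its source. In mitochondria, accumulated oxaloacetate probably slows respiration enough to mask differences between groups. Progesterone rings likewise stop responding to extra loading, apparently because vaginal fluid saturates.

But saturation takes a sufficient supply. Square-root scaling gives your heavier ring 40 µg over the whole week. Even if all of it stayed in 0.5 mL, it would reach only a tenth of the solubility. Use ordinary matrix scaling, and expect about twice the lighter ring's delivery.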